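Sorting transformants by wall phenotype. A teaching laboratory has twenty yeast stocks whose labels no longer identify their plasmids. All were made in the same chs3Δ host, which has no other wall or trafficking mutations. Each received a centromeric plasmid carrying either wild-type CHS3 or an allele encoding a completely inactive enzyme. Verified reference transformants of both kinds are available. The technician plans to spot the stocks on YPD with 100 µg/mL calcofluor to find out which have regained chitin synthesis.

The planned plates are suitable. Calcofluor on YPD becomes unreliable when the task is to detect a modest chitin gain among different trafficking mutants. A moderate dose can then miss the gain, and a high dose can inhibit a strain because of its other defects. Buffered synthetic complete medium at about 50 µg/mL is the better starting point for that task.

Here every stock has the same host, and the enzyme is either fully active or inactive. There is no intermediate class to overlook, and no second mutation to make one stock more fragile than another. The usual procedure therefore applies.

1. Prepare YPD agar with 10 g yeast extract, 20 g peptone, 20 g glucose and 20 g agar per liter. Sterilize it and cool it to about 55°C.
2. Add sterile Fluorescent Brightener 28 to half of the batch, to a final concentration of 100 µg/mL. Pour the rest without dye, and store the plates in the dark.
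3. Grow the twenty stocks and both references overnight in medium that selects for the plasmid.
4. Adjust the cultures to the same optical density and make four successive tenfold dilutions of each.
5. Spot equal volumes on both kinds of agar, including the two references on every plate.
6. Incubate at 30°C and inspect on days two and three. Check first that all stocks grow without dye and that the references differ clearly with it.
7. Assign stocks that are strongly inhibited, like the wild-type reference, to the CHS3 group. Assign those that grow like the inactive reference to the other group.

Judge each dilution series as a whole. YPD does not select for the plasmid, so a few resistant colonies in a sensitive stock can come from cells that have lost it. Repeat any unclear series from a fresh colony on selective medium, and then relabel the tubes.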